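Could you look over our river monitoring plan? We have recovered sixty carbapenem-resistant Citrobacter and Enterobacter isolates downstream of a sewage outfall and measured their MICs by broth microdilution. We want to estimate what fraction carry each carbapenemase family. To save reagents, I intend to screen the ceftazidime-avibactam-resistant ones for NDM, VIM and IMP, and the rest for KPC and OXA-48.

Run all five PCR targets on all sixty isolates, because your split could undercount metallo-β-lactamases. Although these enzymes escape avibactam, they depend on zinc, and ordinary broth leaves some working producers looking susceptible. Depending on the collection, you could miss anywhere from none to about a quarter of carriers, so no fixed correction will help. Count the susceptible carriers to get your own rate. Before attributing those to zinc, test meropenem inactivation with and without EDTA, and sequence any lacking metalloenzyme activity, since PCR also detects broken genes.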